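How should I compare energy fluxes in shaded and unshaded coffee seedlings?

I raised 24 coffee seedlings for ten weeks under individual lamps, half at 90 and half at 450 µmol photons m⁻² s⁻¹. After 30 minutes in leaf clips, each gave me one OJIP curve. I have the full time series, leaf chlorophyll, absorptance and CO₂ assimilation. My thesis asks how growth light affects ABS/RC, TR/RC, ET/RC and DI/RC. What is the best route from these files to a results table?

A table copied straight from the instrument could show lower fluxes in your shaded seedlings even if they are really equal or higher. The standard equations suppose that every photosystem II works alone. In a leaf, closed centres can feed excitation to open neighbours, which reduces the early slope from which trapping is calculated. The better-connected group is underestimated more, and growth light can change connectivity. With VJ near 0.5, connectivities of 0.5 and 0.3 imply a correction of roughly a quarter to the ratio between groups.

Give each seedling a spreadsheet row and proceed as follows.

**Enter five readings.** You need fluorescence at 50, 100 and 300 µs (F50, F100, F300), at 2 ms (FJ) and at the peak (Fm). Keep F50 as the baseline, because the constants rely on it.

**Build the ordinary fluxes.**
- φ = 1 − F50/Fm
- VJ = (FJ − F50)/(Fm − F50)
- M0 = 4(F300 − F50)/(Fm − F50)
- TR/RC = M0/VJ
- ABS/RC = (TR/RC)/φ
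- ET/RC = (TR/RC)(1 − VJ)
- DI/RC = ABS/RC − TR/RC

**Measure the early bend.** W is the observed rise at 100 µs, WE is the rise expected without sharing, C is the curvature and p is the connectivity.
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]
- p = C/(C + VJ)

Expect W below WE and p between zero and one. The gap is small and sensitive to noise, so plot any curve with negative or outlying C.

**Multiply all four fluxes by 1 + C from the same row.** Fv/Fm stays as it was.

**Test and tabulate p, the corrected fluxes and the ordinary fluxes.** If C barely differs between treatments, your comparison will barely move. If an effect is lost or inverted, write that it depends on the connectivity model.

The correction rests on sparse evidence, and not everyone attributes the bend to connectivity. Present the values as model estimates, and ask which set better matches your chlorophyll and CO₂ assimilation per absorbed photon.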